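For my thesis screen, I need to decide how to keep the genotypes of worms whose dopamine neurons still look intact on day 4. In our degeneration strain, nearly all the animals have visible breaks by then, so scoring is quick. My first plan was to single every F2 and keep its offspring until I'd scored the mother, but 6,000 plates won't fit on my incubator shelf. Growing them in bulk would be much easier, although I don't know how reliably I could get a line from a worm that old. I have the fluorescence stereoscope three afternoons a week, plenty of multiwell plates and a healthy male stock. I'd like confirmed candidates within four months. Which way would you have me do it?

I'd grow them in bulk and recover each hit by mating. Day 4 adults have mostly run out of sperm, but many will still give a small brood with young males, and you only need a few offspring. A brief FUdR pulse can increase that brood: give 25 µM for 24 hours from late L4, then wash onto seeded, drug-free plates.

First cross your reporter and degeneration background into the male stock, so both stay homozygous during recovery. Meanwhile, try rescuing 20 to 30 day 4 worms from your strain with the pulse and as many without, since the gain is uncertain. Keep the pulse if it improves recovery without changing the breaks. If about three quarters give offspring, go ahead, expecting mutagenized animals to do somewhat worse.

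Stagger synchronized F2 batches at 20°C to match your three afternoons, keeping independent pools separate. Age them off FUdR, removing larvae daily by settling or filtering. Score without anesthetic and put each hit on a small bacterial spot with five to eight young males. Single several offspring, then score about 50 of their progeny each on day 4. A quarter should be protected if the mutation is recessive. Single another 20 or so as L4s to find true-breeding lines.

Allow a month for preparation, six weeks for screening and six for confirmation. If a transgene drives degeneration, check that hits haven't simply silenced it.

If the pilot rescue is poor, put one F1 per well, age about 16 F2s from each separately, and recover hits from siblings left in the well. That also preserves mutations that cause sterility.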